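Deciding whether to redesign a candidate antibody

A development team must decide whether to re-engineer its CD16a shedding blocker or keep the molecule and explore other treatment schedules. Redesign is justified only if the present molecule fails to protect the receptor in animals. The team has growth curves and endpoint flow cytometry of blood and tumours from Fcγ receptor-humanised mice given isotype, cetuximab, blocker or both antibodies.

The decision requires a readout in which failure to preserve CD16a can be traced to shedding. Blood NK cells are the best choice, because cetuximab depletes their surface CD16a and an active blocker prevents this. In tumours, NK cells and macrophages can display less receptor under a combination that works. Changes in synthesis and internalisation probably contribute, though the mechanism is not established. Judging by those cells could send a sound molecule back for redesign.

1. Check the sample records. Blood should have been anticoagulated, cleared of red cells and stained promptly in the cold. The detection clone must not compete with the blocker.
2. In the blood files, select live CD45⁺CD3⁻NK1.1⁺ singlets and remove myeloid cells. Never gate on CD16, which would discard the cells that have lost it.
3. Place the threshold with a fluorescence-minus-one control, and compute 100 × CD16a⁺ NK cells / all NK cells for every mouse.
4. Establish that cetuximab alone gives lower values than isotype. Without this loss, the experiment cannot demonstrate rescue.
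5. Test whether the combination gives higher values than cetuximab alone, using acceptance limits drawn from a pilot.
6. If the answer is unclear, stimulate NK cells with PMA, with and without blocker. Look for both retained surface CD16a and less soluble CD16a. Cells bearing non-cleavable CD16a will reveal whether the blocker itself slightly dims staining.
7. Keep the molecule if blood shows rescue, even when tumour staining falls. If a clear loss goes unrescued, check dosing and the PMA result before committing to redesign.

The contrast between tissues is supported by only one blocker, model and time point. Some opsonising antibodies raise blood NK CD16a on their own, so step 4 must be repeated whenever the partner changes.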